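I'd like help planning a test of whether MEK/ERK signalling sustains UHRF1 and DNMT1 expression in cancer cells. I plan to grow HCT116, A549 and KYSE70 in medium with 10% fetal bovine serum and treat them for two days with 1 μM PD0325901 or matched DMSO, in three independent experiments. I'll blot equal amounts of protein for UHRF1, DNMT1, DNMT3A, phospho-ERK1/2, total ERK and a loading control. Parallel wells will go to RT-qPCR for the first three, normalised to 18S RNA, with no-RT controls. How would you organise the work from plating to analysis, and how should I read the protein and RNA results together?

Let's start with growth. At roughly one doubling a day, controls expand about eightfold between plating and harvest. Crowding could lower their UHRF1 and DNMT1 and hide an effect, so we seed near 10% confluence and harvest below 80%.

Could the drug act off target? PD0325901 inhibits cellular MEK at roughly 1–10 nM, so 1 μM is a large excess. However, it binds an unusually selective allosteric pocket, and another target would have to explain much of the response in three lines. That is unlikely. Nor will it run out: 2 mL holds 2 nmol, against roughly picomoles of MEK.

Two days also allows G1 accumulation, and both genes are expressed most strongly around S phase. This could contribute substantially, but it would still be MEK/ERK dependence, by an indirect route. We would need early samples and cell-cycle profiles only to claim direct regulation.

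So we go ahead: plate on day 0, treat on day 1 with DMSO matched at 0.1% or less, and harvest both sets on day 3. We lyse with protease and phosphatase inhibitors, blot roughly 20 μg within the linear range, and confirm that phospho-ERK falls relative to total ERK. We DNase-treat the RNA, dilute cDNA for the abundant 18S, check the no-RT wells, and calculate ΔΔCt against each experiment's DMSO. I expect UHRF1 and DNMT1 to fall in both assays, supporting maintenance through transcript abundance. Protein loss alone suggests altered translation or turnover, while RNA loss alone suggests long-lived protein. Steady DNMT3A would argue against a general shutdown.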